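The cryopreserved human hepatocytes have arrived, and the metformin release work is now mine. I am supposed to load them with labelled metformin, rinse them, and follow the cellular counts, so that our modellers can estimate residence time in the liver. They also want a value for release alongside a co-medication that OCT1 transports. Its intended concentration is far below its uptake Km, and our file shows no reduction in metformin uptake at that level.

I can't infer unchanged efflux from either fact. Even a dilute second substrate can inhibit OCT1 export, possibly after accumulating inside, and roughly double retention within two minutes. That size is tentative and applies to overexpressing cells. My hepatocytes may show less, nothing, or stimulation.

So I'll preload for 60 minutes, wash twice, and compare co-medication against plain buffer, sampling at 0, 0.5, 2, 5 and 10 minutes. The modellers will get measured treated-to-buffer retention ratios. Before attributing any difference to OCT1, I'll check it in transfected and empty-vector cells.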